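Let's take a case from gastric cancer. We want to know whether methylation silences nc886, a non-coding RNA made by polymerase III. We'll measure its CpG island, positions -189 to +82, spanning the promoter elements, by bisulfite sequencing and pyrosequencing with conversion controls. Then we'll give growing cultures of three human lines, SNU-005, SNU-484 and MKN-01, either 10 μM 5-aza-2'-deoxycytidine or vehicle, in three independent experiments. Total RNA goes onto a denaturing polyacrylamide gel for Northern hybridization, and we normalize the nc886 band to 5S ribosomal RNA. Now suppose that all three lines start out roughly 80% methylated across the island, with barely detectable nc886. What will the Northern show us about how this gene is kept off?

Picture one of your cells as the drug arrives. It takes up the nucleoside and phosphorylates it, but nothing happens at nc886 yet, because the drug cannot remove existing methyl groups. In S phase the analogue enters DNA and traps DNMT1. The first replication leaves the island hemimethylated, and the second yields some fully unmethylated copies, which polymerase III can use as the chromatin opens.

The cell must therefore keep dividing, and at 10 μM it also experiences DNA damage, while the drug around it decays over hours. Could it stall before the gene opens? Nearly the whole culture would have to arrest early, since against a barely detectable baseline even a minority of reopened copies will give a clear band. Three or four days with fresh drug daily should suffice. Methylation won't return during a wash and prompt lysis, and the large, stable 5S pool is unlikely to shift enough to imitate an off-to-on change.

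The same cell is also waking many other genes, so a newly made transcription factor might raise nc886 indirectly. To mislead you, though, that factor would have to supply most of the induction in all three lines, with the dense methylation over the promoter being incidental. These cells already have working polymerase III machinery making tRNA and 5S, and a cell that demethylates other genes will usually be demethylating this island too. Local reopening is much the likelier cause.

I expect a clear band of about 100 nucleotides in the treated lanes of all three lines, varying in strength, with vehicle lanes staying nearly blank. Together with your bisulfite data, that supports the conclusion that promoter methylation keeps an intact nc886 gene reversibly off. Running your pyrosequencing assay on the treated cultures should show an accompanying partial fall from 80%.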